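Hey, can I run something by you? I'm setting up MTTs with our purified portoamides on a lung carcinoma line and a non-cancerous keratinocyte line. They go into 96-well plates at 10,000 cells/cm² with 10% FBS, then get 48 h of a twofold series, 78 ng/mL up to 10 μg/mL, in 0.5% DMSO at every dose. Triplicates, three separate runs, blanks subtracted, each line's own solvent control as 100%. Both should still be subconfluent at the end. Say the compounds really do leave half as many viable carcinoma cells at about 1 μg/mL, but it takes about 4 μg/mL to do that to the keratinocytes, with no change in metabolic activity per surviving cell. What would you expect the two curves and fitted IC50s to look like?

MTT was developed for cultured mammalian cells, and it relies on formazan production being proportional to viable cell number. The main thing I'd consider with portoamides is that effects on mitochondria or cellular metabolism could change the signal per cell. You've specified that this stays constant, though, and both lines are adherent and subconfluent. Your seeding works out to roughly 3,200 cells per well, a reasonable starting point for a linear readout. Any difference in how strongly the two lines reduce MTT cancels when each is divided by its own solvent control, and the constant DMSO is accounted for in the same way.

The other question is whether the range supports both fits. Your eight doses bracket 1 µg/mL between 0.625 and 1.25, and 4 µg/mL between 2.5 and 5. The keratinocytes have only two doses above their midpoint, so their lower plateau may be poorly defined. That can widen the confidence interval or make a freely fitted bottom wander, but it is very unlikely to hide a fourfold separation when both curves cross 50% within the range. Read the concentration at 50% of control, and constrain the bottom if the data cannot define it.

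I'd expect two descending sigmoid curves on a log concentration axis, both starting near 100%, with the keratinocyte curve about two dilution steps to the right. The fitted IC50s should be about 1 µg/mL for the carcinoma line and 4 µg/mL for the keratinocytes, giving a selectivity ratio of about four. As a rough illustration, with Hill slopes of one to two and curves heading towards zero, the top dose would leave about 1 to 10% of the carcinoma signal and 15 to 30% of the keratinocyte signal. Those values describe viable cell numbers at 48 hours, whether the reduction comes from killing, slower growth or both.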